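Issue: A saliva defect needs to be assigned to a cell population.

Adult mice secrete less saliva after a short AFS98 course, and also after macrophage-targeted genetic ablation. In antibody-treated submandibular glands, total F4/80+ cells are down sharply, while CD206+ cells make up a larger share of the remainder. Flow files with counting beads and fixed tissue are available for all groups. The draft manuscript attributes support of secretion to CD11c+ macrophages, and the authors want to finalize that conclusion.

Diagnosis: That attribution depends on the antibody having spared CD206+ cells. Their percentage can rise even when most are gone, provided CD11c+ cells fall further. Both subsets need CSF1R to develop, and brief blockade leaves CD206+ cells relatively intact in some laboratories but markedly depleted in others. The reasons are untested, so verify your own regimen.

Remedy: Establish selectivity before interpreting secretion.

1. Use the beads to calculate cells per gland for each subset, and divide treated counts by isotype counts.

2. Stain sections for F4/80 with CD163, examining vessels and nerves, to separate true loss from poor recovery.

3. Confirm that genetic ablation removed both populations.

If counts and imaging show CD11c+ loss with CD206+ preservation, the shared defect implicates CD11c+ cells. It does not exclude a CD206+ contribution, and the survivors may be transcriptionally altered.

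If both populations fell markedly, the two interventions cannot distinguish their roles. Report that macrophage depletion reduces secretion, and withhold the subset claim until you have a demonstrably selective intervention.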